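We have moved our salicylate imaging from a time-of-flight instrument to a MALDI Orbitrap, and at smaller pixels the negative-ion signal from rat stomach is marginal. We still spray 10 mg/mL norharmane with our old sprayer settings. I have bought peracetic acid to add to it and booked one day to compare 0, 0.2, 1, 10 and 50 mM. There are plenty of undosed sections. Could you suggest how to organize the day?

Replace your series with 0, 2, 3.5, 5 and 7 mM. The benefit lies near 5 mM, where signal may roughly double. Expect little from 1 mM and a loss at 10 mM, so your levels would probably make the additive look useless. The response tracks the crystals formed during spraying, and a new analyzer will not repair a coarse coating.

In the morning, dry equal droplets of 1 mM salicylate on undosed stomach sections, three per condition, and spray them. Avoid testing on bare glass, where crystals grow differently. Examine the coatings under polarized light, looking for small, uniform crystals.

In the afternoon, divide each condition's mean droplet intensity at m/z 137.02 by that for plain matrix. Keep a level with an even coating and a gain larger than the replicate scatter, taking the lower of any tied pair. Then check a dosed section for delocalization and confirm fragmentation to m/z 93.03.

The evidence for 5 mM is limited, so let your own sections settle the exact value.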